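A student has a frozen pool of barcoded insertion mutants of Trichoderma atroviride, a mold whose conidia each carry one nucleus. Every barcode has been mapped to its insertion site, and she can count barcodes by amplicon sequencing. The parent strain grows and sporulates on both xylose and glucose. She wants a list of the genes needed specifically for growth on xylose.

**1. The usual approach is to shake the pool in liquid and sequence the biomass. Why can this yield mostly noise?**

Hyphae grow and fuse without separating into cells that remix, so lucky germlings may dominate. That explanation is unproven, but plan for replicate correlations near 0.1 from liquid mycelium and near 0.6 from new conidia harvested off agar. She should use plates.

**2. How should she run and score the screen?**

She revives the pool on rich agar supplemented with amino acids, nucleobases, and vitamins. She splits fresh conidia into a starting reference and inocula for replicate minimal plates containing 1% xylose or 1% glucose. After about 84 hours at 28 °C, she harvests and mixes each replicate's new conidia, extracts DNA, and counts barcodes.

She keeps insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene, summed across the compared samples. Barcode fitness is log2(final relative abundance / reference relative abundance), averaged within each gene. A hit needs fitness below −1.5 and fitness divided by its standard error below −3, against both the starting reference and glucose. The glucose comparison removes mutants that sporulate poorly everywhere.

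**3. What should she check before trusting the list?**

The advice rests on thin evidence, and the gain cannot be credited to agar or spore harvesting alone. Shared references and sporulation effects can also raise correlations. She should therefore pilot the assay, checking both replicate agreement and depletion of known xylose pathway mutants. Those mutants can drop out even when most scores are noise. She should favor hits backed by several insertions, confirm them with individual mutants, and expect a sparse library to leave many genes unscored. The assay would be unsuitable if her condition prevented sporulation or her question concerned submerged growth.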